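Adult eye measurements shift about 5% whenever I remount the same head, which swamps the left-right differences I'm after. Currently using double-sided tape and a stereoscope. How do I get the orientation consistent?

Tilt is the likely culprit, so replace the tape with a mount you can adjust. Glue the back of the head to a pin held in modeling clay, or on a small rotating holder. Align it face on, with both eyes in focus together and the ocelli and mouthparts on the midline, then rotate 90° each way to photograph the eyes.

Use the camera port at fixed zoom, with the axial setting if available, because a stereoscope's angled light path can create false asymmetry. An overlay of your first image helps with realignment.

Test ten heads, remounting each three times, and use a side-by-individual ANOVA to check that asymmetry exceeds mounting error. If it doesn't, count ommatidia from nail polish replicas, since counts barely depend on tilt.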